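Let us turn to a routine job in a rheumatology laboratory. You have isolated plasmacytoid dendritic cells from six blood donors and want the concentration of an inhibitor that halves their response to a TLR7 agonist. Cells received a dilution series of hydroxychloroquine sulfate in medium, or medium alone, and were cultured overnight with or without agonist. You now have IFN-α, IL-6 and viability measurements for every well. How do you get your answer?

Begin by asking what went into the reference wells. With a phosphorothioate antagonist such as IRS661, people usually add a control oligonucleotide, and the traditional 15-mer can stimulate mouse cells of this type. Your denominator rises, and your inhibitor gets too much credit. In that setting, you would choose a matched scramble at equal concentration and check every cytokine, both with and without agonist.

Now look at our inhibitor. Hydroxychloroquine is a small molecule dissolved in medium, and the reference wells received that same medium. There is no control oligonucleotide to stimulate anything and no sequence to scramble. So we carry out the standard dose-response analysis.

Your first step is to inspect viability. Set aside concentrations that kill an appreciable share of the cells, since loss of cells would pass for inhibition. Look also at the drug-only wells for any shift in background.

Next, average the technical replicates, keeping donors and cytokines separate. Confirm that the agonist raised each cytokine clearly above baseline, because you need a response before you can halve it.

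Then subtract that donor's unstimulated, drug-free value from each stimulated value. At every concentration, divide the response with drug by the response without drug, and subtract the ratio from one. That gives you fractional inhibition.

Plot those fractions against the logarithm of concentration, fit a sigmoidal curve, and read off where it crosses one half. If your measurements never reach that level, report that the answer lies above the highest usable concentration.

Finally, summarize the donors' values as a geometric mean with a confidence interval, once for IFN-α and once for IL-6. The two cytokines need not be equally sensitive. For both, the stimulated wells without drug are the proper reference, and you already have all the measurements you need.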